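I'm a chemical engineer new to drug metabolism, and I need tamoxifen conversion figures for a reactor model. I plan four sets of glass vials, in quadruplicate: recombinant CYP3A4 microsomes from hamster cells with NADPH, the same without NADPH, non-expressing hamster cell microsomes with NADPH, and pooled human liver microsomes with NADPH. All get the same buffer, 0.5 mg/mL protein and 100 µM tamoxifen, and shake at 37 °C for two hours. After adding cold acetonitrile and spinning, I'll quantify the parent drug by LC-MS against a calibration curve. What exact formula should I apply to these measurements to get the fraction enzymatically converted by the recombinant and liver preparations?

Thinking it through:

Can I simply compare the remaining drug with the nominal 100 µM? No. Tamoxifen is very lipophilic and poorly soluble. It sticks to surfaces and membranes, and some may leave with the pellet. Glass and acetonitrile reduce those losses, but any remainder would count as conversion. I need a reference with the same recovery.

Which reference suits the recombinant preparation? Its own vials without NADPH contain identical membranes, so physical losses and ion suppression should cancel. Could hamster enzymes also consume tamoxifen? Possibly. The non-expressing microsomes address that, provided their recovery is similar. I would not subtract both controls, since that counts physical loss twice.

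Can either hamster control serve for liver? This is the weak point. Equal protein does not mean equal lipid, binding or LC-MS response. A recovery difference would look like metabolism. That matters here because 100 µM probably saturates the enzymes, and the fraction consumed may be small. I am sure the liver set lacks a matched blank, though I cannot predict the size of the bias.

So I would add four vials of liver microsomes without NADPH, handled identically. Then I would use mean concentrations at two hours.

For the recombinant preparation, X = 1 − C(recombinant with NADPH)/C(recombinant without NADPH).

For liver, X = 1 − C(liver with NADPH)/C(liver without NADPH).

Both give NADPH-dependent conversion. The recombinant figure can be assigned to CYP3A4 if the non-expressing vials match the recombinant vials without NADPH. The liver figure includes several enzymes.

How precise is each result? With R as the concentration ratio and four independent vials per set, the standard error is approximately R × √(CV₁²/4 + CV₂²/4), where each CV is a set's standard deviation divided by its mean. If X is within about two and a half standard errors of zero, I would report it as unresolved.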